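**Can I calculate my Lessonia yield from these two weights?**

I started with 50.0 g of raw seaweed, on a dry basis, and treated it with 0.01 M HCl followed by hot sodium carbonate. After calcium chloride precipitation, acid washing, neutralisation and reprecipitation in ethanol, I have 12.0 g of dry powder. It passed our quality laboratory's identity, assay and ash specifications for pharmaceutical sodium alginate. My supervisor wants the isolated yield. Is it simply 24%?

Weights like yours come from the conventional purification route. Acid pretreatment removes calcium that holds alginate in the cell wall, carbonate dissolves the polymer, and the later precipitations and washes separate it from the other things that were extracted. What reaches the balance is a finished product.

There is a similar-looking procedure in which dividing the weights goes wrong. If someone adds calcium chloride straight to a very dilute acid or alkali extract, a pellet forms even though little alginate has dissolved. It can consist mainly of other material, including fucoidan, and its uronic acids have to be measured before anyone can quote an alginate yield.

Your powder went through carbonate extraction and reprecipitation and, most importantly, passed identity, assay and ash testing. You already know what you weighed, so the ordinary calculation applies: 100 × 12.0 ÷ 50.0 = 24.0%.

So yes, tell your supervisor that the isolated yield is 24.0%, expressed as sodium alginate relative to raw dry seaweed. You can compare it with other purified yields stated on that basis.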